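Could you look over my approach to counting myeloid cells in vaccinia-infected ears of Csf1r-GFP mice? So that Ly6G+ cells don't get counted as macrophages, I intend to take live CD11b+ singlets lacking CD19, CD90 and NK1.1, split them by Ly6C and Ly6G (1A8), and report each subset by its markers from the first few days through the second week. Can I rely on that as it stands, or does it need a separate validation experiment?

Yes, you can rely on it. In vaccinia-infected ear skin, that scheme separates Ly6C+Ly6G- monocytes from Ly6C+Ly6G+ cells, and reporting them under those names needs no extra experiment.

What matters most is making the split before you interpret any macrophage marker. Where this infection has been characterised, the Ly6G+ cells show Csf1r-GFP, F4/80 and CD68 signals on day 5, so those markers alone would merge the subsets. Checking nuclei would not improve on your gate either, as Ly6G-enriched preparations look mainly mononuclear.

Keep CD11b as the parent gate and read GFP within each subset afterwards. Reporter-negative CD11b+ cells accumulate from day 7, and starting from GFP would lose them.

Keep your later harvests too. The Ly6G+ cells gather after the monocytes and form the biggest reporter-positive group once day 7 has passed, so days 3, 5, 7, 9 and 12 would be a sensible schedule.

Go ahead with your panel, and plot the number of each subset per ear at every harvest.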